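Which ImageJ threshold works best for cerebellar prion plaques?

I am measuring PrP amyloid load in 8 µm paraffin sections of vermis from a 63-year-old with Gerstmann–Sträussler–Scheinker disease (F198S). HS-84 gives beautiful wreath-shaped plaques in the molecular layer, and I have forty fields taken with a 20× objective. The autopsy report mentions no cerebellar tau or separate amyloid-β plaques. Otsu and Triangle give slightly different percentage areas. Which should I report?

I would report neither yet, because the amyloid you want may be sitting in the holes of those wreaths.

With this mutation, cerebellar PrP cores can remain nonfluorescent with HS-84 or pFTAA even though they stain with thioflavin S. The glow comes from surrounding material, most likely co-deposited amyloid-β (Aβ). Either algorithm would then discard the cores and measure their surroundings. Your autopsy report does not rule this out, since rims can occur without tau or separate Aβ plaques. Nor does the success of these dyes on A117V plaques carry over.

Cut four serial sections and stain one each with thioflavin S, HS-84, an antibody to the middle of PrP and an antibody to Aβ. Antibodies to either PrP terminus will miss the cores. Do not let formic acid retrieval touch the two dye slides, and add a control that you know stains with HS-84.

Find the thioflavin-positive, PrP-positive cores first, and only then look at HS-84. Score each centre and each rim. If confirmed cores are dark while the control is bright, the dye is missing real amyloid. Cores are only around 30 µm wide, so keep the sections close together.

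Unless HS-84 reproduces those cores, do your thresholding on thioflavin S. That dye can also pick up the Aβ rim, so compare every mask with the two immunostains and cut the rim away. Then report 100 × confirmed core area / sampled tissue area.

Resist using the PrP antibody area as a shortcut. It includes diffuse deposits, and whole plaques cover something like twenty times the area of their cores. Give that figure its own column.

This pattern is not well documented across patients, and calling the rim Aβ is an inference from similar staining. Double label your wreaths for Aβ before naming them in a legend, and repeat the Aβ check for any new donor.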